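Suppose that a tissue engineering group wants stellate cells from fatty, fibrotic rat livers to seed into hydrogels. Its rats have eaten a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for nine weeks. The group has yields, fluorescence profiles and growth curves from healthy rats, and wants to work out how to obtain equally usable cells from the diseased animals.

Begin with the sources of bacteria in a finished preparation. Roughly, the number plated equals (those introduced by handling + those already in the organ) × their net survival and carryover.

Aseptic technique reduces only the handling term, which suffices for healthy liver. In CDAHFD mice, however, the organ term can spoil every preparation, probably because bacteria cross from the gut. Filtering solutions leaves that term untouched, so survival must be reduced from the moment digestion opens the tissue.

It follows that digestion, wash, gradient, staining and sorting buffers all need antibiotics. The working mouse amounts are 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. Survival may not reach zero, so antibiotics continue in the medium, and controls receive equal exposure.

Whether rats share this problem needs its own check. First culture untreated diseased, healthy and buffer-only samples and inspect them daily. If bacteria appear only in the diseased sample, adopt the regimen and test the liver by 16S qPCR.

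The fluorescence profile likewise comes from the tissue. Fibrotic CDAHFD mouse livers yield fragile, apparently stellate cells with plentiful green-fluorescing droplets. Therefore, compare diseased and healthy rat cells under 488 nm excitation, and test any green population for stellate and macrophage markers.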